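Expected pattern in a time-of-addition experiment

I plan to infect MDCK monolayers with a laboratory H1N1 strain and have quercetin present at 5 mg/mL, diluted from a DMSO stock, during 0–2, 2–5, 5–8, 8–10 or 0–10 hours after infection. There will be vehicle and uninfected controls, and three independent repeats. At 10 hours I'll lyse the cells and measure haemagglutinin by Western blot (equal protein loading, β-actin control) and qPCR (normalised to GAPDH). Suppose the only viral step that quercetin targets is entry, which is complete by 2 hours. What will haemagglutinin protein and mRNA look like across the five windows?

Both haemagglutinin readouts respond to how many cells became infected and how well those cells then made RNA and protein. An entry block lowers the first, while a sick host lowers the second, so I need to know what this dose does to the cells.

Quercetin is about 302 g/mol, making 5 mg/mL roughly 17 mM. That is around a hundred times the concentrations at which it commonly begins to stress cultured cells, and far beyond its solubility in medium. I would expect a heavy precipitate that resists washing and keeps releasing compound after each window ends. Even a 100 mg/mL stock would also give 5% DMSO. The vehicle control would reveal solvent damage, but would not account for quercetin's own effects.

Would normalisation rescue this? Equal loading, actin and GAPDH largely correct for lost cells. However, existing actin protein and GAPDH mRNA can persist while new synthesis falls, and haemagglutinin must be made from scratch. Injured cells could therefore show a convincing drop beside normal-looking controls. If quercetin had no effect on entry at all, I could still see strong suppression with early or continuous exposure and little with the last window, when much of the product already exists. That closely resembles the hoped-for result.

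So I would not expect a clean entry-only pattern at 5 mg/mL. Most likely, protein and mRNA will be lowest at 0–10 hours, strongly reduced at 0–2, also reduced at 2–5 and 5–8, and least affected at 8–10, possibly with cell detachment. I would check whether 5 µg/mL was intended, then choose a soluble dose with DMSO at about 0.5% or less and confirm viability for each window in uninfected cells. At an effective, non-toxic dose, both readouts should fall only at 0–2 and 0–10 hours, with the other three windows near vehicle.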